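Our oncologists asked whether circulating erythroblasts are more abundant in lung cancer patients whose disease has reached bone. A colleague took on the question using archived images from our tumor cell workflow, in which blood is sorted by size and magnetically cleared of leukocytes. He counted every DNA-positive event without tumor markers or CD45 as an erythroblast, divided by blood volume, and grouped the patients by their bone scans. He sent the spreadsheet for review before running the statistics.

These counts could overstate erythroblasts severalfold, and any group difference might belong to something else. After this enrichment, roughly two thirds of doubly negative events may be bare nuclei, which sort with cells but lack antigens for depletion or staining. That estimate is weakly supported, and some patients have many more erythroblasts, so it cannot serve as a correction factor.

Relabel the archived column as an unconfirmed mixture, probably dominated by bare nuclei. On fresh draws, combine DNA and tumor stains with fluorescent concanavalin A, CD45/CD16, glycophorin A and CD41. Calibrate the lectin, which binds the nuclear envelope, against whole cells and isolated nuclei.

Within the tumor-negative background, require each class to carry just one of those four signals. Concanavalin A identifies bare nuclei, glycophorin A erythroblasts, CD45/CD16 leukocytes, and continuous CD41 with appropriate morphology megakaryocytes. Together they can explain over nine tenths of events. Revisit thresholds if coverage falls far short, inspect scored nuclei for absent cytoplasm, and include healthy blood. Then compare the patient groups using only confirmed erythroblasts per milliliter.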